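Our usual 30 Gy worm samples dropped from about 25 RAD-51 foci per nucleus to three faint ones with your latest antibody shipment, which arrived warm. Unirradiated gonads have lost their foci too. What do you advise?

The new antibody is the likeliest culprit, and I'd request a replacement now. Losing the endogenous foci as well points to detection, so leave the irradiator and dose alone. Heat may have damaged the vial, although many antibodies survive a few days at room temperature, so a weaker lot is also possible.

Send technical support the order and lot numbers, a note that it arrived warm, and old and new images taken at identical settings. Ask for cold shipment early in the week, ideally from your previous lot. Keep the suspect vial, stored as the datasheet directs.

Meanwhile, one staining run on a single batch of 30 Gy wild-type worms should separate the possibilities:

- Compare the new vial with leftover or borrowed working antibody, keeping everything else identical. If only the new one fails, the vial or lot is responsible.
- Try the new vial at your usual concentration and at two and five times that, overnight at 4°C. Check whether the stock concentration has changed, too. If you recover about 25 crisp foci with low background, it is weak but may be usable once revalidated.
- Include an axis co-stain such as HTP-3. If that is also poor, make fresh fixative and check permeabilization. If the axes look good but both RAD-51 antibodies fail, replace the secondary and check that imaging channel.

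If the replacement will be slow, use another antibody validated in C. elegans gonads and establish your wild-type counts again. Don't pool counts from the faint slides with earlier data or compensate with longer exposures, because you would still miss dim foci. Hold off on precious samples until both irradiated and untreated controls are back in range.

When the new vial arrives, spin it down, make small aliquots if it is to be frozen, and test it on control worms. Reserve an aliquot or two so you can check each future shipment against one that works.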